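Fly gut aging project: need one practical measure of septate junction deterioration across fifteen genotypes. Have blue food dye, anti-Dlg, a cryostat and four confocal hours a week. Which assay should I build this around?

Build it around the Smurf assay, since fifteen genotypes would swamp your confocal time. Feed 2.5% (w/v) FD&C Blue No. 1 in normal food overnight, then score blind for blue spreading throughout the body. Start with about 100 mated females per genotype across five vials, testing weekly from day 10. Record deaths too, because Smurfs die within days and can be missed.

Smurfing measures gut leakage, so confirm junction damage with anti-Dlg in controls and your two or three strongest hits. Skip the cryostat and use whole-mount posterior midguts, comparing junctional to cytoplasmic intensity in about ten guts per group at fixed settings. Include aged non-Smurfs to catch early deterioration.

If controls rarely turn blue even late in life, make Dlg your main measure at one old age.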